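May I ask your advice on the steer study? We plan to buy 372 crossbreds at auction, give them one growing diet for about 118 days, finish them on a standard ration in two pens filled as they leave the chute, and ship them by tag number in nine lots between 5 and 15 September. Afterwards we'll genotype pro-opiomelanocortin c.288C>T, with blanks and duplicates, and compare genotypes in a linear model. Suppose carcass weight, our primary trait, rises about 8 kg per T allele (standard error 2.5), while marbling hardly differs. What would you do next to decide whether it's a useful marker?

Let's start with the size of the signal. Eight kilograms with a standard error of 2.5 gives a 95% interval of about 3 to 13 kg per T allele, which is worth pursuing for our primary trait.

Could handling have produced it? Chute order may sort by temperament or size, pens may differ in feed access, and shipping changes days on feed and trucking stress. At roughly 1 kg of carcass gain daily, the first and last lots might differ by 10 kg. But to create our effect, T alleles would have to pile up in the favoured lots, and nobody knows the genotypes when the animals are sorted. With lot effects scattered by roughly 3 to 5 kg across 372 steers, chance imbalance should move the estimate by less than about half a kilogram. Even if tags partly follow purchase order, explaining 8 kg would need extreme sorting. We can add pen and lot to the model and expect little change.

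Then we consider what the steers brought from auction. If T is commoner in larger breeds, it could partly be tracking ancestry. Breed differences can reach tens of kilograms, so a contribution of a few kilograms is conceivable, although nothing here demonstrates one. We can check this with a SNP panel on the DNA we already hold.

We should treat this as a promising association and next validate it in an independent group of the cattle we would actually use it in, accounting for breed composition and sire. Since first estimates often shrink, we might plan for 5 kg per allele, which needs roughly 750 steers for 80% power at similar variability and allele frequency. We would also record feed intake, fatness, ribeye area and marbling. The marker is useful if the gain replicates, adds to existing predictions, and pays for genotyping and any extra feed without lowering grade.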